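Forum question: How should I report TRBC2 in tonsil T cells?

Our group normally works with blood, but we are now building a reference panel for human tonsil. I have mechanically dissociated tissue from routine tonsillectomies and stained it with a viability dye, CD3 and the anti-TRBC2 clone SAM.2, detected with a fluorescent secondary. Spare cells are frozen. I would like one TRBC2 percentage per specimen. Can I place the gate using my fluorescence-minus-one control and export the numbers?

Best answer: Nearly every healthy αβ T cell carries either TRBC1 or TRBC2, so good stains for both should account for almost all of them. That gives you a way to detect missed cells, which your control cannot do.

You need that check because anti-TRBC2 clones are not interchangeable. With indirect SAM.2 staining, anywhere from a few to over a third of true positives can sink into the negative population. The loss varies by donor and can pass for biology.

1. Restain with anti-TRBC2, directly conjugated JOVI.1 for TRBC1, CD3, TCRγδ and a viability dye. Try JX1.1 or KFNM as well, and choose by separation.
2. Confirm that the secondary binds only its intended primary and that the panel does not dim JOVI.1.
3. Gate live, single CD3+TCRγδ− lymphocytes.
4. Validate on blood from several healthy donors. Look for two distinct clusters, roughly 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should lie within a few points of each other.
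5. Check that the separation holds in tonsil, then report TRBC2+ cells as a percentage of all αβ T cells.

If many cells lack both signals while TRBC1 is well resolved, suspect the TRBC2 stain. Keep those cells in the denominator. Dividing by the sum of single positives still leaves the missed cells out of the numerator.

For healthy cells with two clean TRBC1 peaks, a fallback is to gate in the valley and report 100 × TRBC1-negative αβ cells / all αβ cells as inferred TRBC2. I would avoid that here. Tonsils contain recently activated cells that may have lost surface receptor, and patient material can show spurious TRBC1-dim subsets even without cancer.

Laboratories have had mixed results with these antibodies, so let your own validation decide which one you keep.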